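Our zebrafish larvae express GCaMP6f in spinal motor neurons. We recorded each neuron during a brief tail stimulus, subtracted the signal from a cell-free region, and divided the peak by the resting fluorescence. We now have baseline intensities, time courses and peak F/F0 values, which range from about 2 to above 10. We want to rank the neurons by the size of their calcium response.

A ranking by F/F0 could put neurons last simply because they contain little indicator. To see why, follow the light.

At rest, a cell emits indicator fluorescence G plus autofluorescence A. Subtracting a cell-free region removes neither, so F0 = G + A. Calcium multiplies only the indicator's share, by a factor R, giving a peak of RG + A. Therefore:

F/F0 = (RG + A)/(G + A) = 1 + (R − 1) × G/(G + A).

Expression drops out only when G far exceeds A, and resting GCaMP6f is faint. For R = 11, a neuron whose indicator supplies 90% of its baseline reads 10, whereas one at 10% reads 2. The scaling factor is constant through the response, so time to peak and half-width stay unchanged.

Plot your ratios against baseline intensity at matched settings. If the low ratios belong to dim neurons with ordinary kinetics, suspect weak expression and report dim and bright neurons separately. This model is plausible but untested, so estimate A in indicator-negative siblings and check expression by GFP staining.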